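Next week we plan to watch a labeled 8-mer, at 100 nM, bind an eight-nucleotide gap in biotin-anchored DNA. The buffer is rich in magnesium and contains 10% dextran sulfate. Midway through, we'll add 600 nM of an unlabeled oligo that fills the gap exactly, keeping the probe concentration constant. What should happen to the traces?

The newcomer will be around while sites are occupied, as well as while they are empty. A rival in that position can end visits prematurely, probably by gaining a hold when the occupant briefly loosens. So the usual prediction, fewer pulses of unchanged width, may overestimate your pulse lengths and credit all the lost signal to blocking.

Expect fewer pulses and shorter ones. An exact fit leaves no toehold, yet 100–600 nM complementary oligo can still markedly reduce dwell in such a gap. There is no universal size for the drop, and experience elsewhere is mixed, so test the prediction. Step through 0, 100, 300 and 600 nM, measuring dwell and localizations per molecule. Repeat with a single-mismatch oligo, which should suppress binding much less. Include a faster movie, since very short pulses can pass for absent ones.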